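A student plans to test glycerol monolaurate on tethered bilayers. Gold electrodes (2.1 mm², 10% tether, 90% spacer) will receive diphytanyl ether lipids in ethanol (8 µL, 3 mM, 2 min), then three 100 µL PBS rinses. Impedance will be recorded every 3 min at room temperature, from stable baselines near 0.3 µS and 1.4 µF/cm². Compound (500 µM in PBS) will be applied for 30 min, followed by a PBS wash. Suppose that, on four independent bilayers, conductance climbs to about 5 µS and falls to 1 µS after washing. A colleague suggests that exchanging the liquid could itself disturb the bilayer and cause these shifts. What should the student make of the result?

Your colleague's suggestion is physically reasonable, since pipetting can shear a bilayer or introduce a bubble, and the resting baseline doesn't include that handling. But exchange would have to raise conductance about seventeenfold, by 4.7 µS, on four separate membranes. These bilayers are anchored to the gold and have already sealed well after three rinses. Gentle exchange should cause only small shifts, while accidental damage tends to be abrupt, erratic and persistent. The wash is also an exchange, yet it lowers conductance. Handling would have to open the membrane on addition and largely reseal it on washing, every time.

The other question is whether the sample differs from the baseline solution in anything besides the compound. Both are PBS at room temperature, with no cosolvent described, so ionic conductivity should be essentially matched. A few degrees of temperature mismatch would produce a modest, transient change, far short of this one. Glycerol monolaurate, meanwhile, is an uncharged amphiphile, and 500 µM is well above its critical micelle concentration of roughly tens of micromolar. Insertion into the bilayer and increased ion leakage are expected.

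The student should read this as real, largely reversible membrane permeabilization by glycerol monolaurate. Washing removes about 85% of the increase, and the remaining 0.7 µS above baseline suggests retained compound or some lasting defects, rather than wholesale loss of the bilayer. A PBS-only exchange would cheaply document the handling contribution, particularly to that small residual, but it is unlikely to change the conclusion.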